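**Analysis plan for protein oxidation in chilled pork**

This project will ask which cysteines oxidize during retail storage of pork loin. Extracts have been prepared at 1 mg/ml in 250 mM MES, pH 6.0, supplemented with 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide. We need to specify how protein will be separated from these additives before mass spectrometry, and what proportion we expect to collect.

These extracts lie below the pH usually recommended for SP3 bead cleanup, but they need no adjustment. Ethanol deposits denatured protein efficiently at pH 6.0 despite like charges, so we anticipate roughly 90% capture or higher.

After DNA shearing, each 200 µl aliquot will receive 2 mg of carboxylate magnetic beads in 40 µl, followed by 400 µl of ethanol. We will shake for five minutes, collect the beads and wash twice in 80% ethanol. Because evidence spans few materials, a pilot gel will compare unbound pork protein with an input dilution series.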